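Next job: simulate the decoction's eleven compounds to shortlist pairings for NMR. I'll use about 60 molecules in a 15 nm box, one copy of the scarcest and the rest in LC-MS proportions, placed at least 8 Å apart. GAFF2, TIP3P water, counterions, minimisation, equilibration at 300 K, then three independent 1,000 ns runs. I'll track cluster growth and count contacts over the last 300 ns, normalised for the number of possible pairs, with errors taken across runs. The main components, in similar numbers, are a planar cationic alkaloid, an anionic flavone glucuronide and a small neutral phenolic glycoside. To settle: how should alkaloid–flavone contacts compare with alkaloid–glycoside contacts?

I'll follow the molecules from insertion to contact count. Sixty in this box is about 30 mM, so they should meet within nanoseconds to tens of nanoseconds and lose their starting separation early. They cannot precipitate out or react. Provided I build the glucuronide as its carboxylate, the alkaloid and flavone have both opposite charges and broad aromatic faces to stack. The glycoside offers a small ring, no net charge and a well-hydrated sugar.

Where else could the alkaloid go? It could stack with itself or bind minor components, but self-stacking accumulates positive charge that recruits the flavone, and scarce compounds cannot take up much of it. Monovalent counterions should compete only weakly.

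Next, everything might collect in one cluster, since this concentration is high and GAFF2 with TIP3P can overfavour association. That would add incidental glycoside contacts and slow rearrangement. To erase the preference, though, the glycoside would have to stay attached about as well as the flavone. More likely it will come and go at the surface of mixed stacks, with much remaining dissolved.

Finally, the count itself favours larger molecules if I tally atom pairs. Counting each molecular pair once per frame removes most of that inflation, and I expect the difference to survive.

Alkaloid–flavone contacts should therefore be clearly more frequent and longer-lived than alkaloid–glycoside contacts after normalisation. I would put alkaloid–flavone first on the NMR shortlist, treating the contact ratio as a ranking rather than a ratio of binding constants.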